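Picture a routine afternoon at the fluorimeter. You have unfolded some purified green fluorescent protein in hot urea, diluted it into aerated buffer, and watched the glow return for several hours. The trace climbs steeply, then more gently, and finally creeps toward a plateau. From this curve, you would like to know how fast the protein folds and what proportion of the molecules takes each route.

Give that final creep its own exponential, making three in all, because it may be chromophore maturation. Even purified preparations apparently contain immature molecules that refold and then oxidize, typically supplying 10–20% of recovery at about 0.02 min⁻¹ for GFP. Call that folding, and you shrink both real folding fractions. To check, repeat each variant's denaturation with 5 mM dithionite, dilute into aerated buffer without it, and fit one exponential. If this reoxidation rate matches your third rate, leave out the third amplitude and report A1/(A1 + A2) and A2/(A1 + A2).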